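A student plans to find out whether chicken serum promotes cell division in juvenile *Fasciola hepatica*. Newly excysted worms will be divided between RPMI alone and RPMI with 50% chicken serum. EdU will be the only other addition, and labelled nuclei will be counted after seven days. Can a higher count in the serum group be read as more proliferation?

A nucleus acquires EdU by copying its DNA, whereas a worm can gain area without new cells. Area depends on both cell number and cell size, so an increase cannot establish division. That matters after a week of 25 mM hydroxyurea, when juveniles resume growing within three days of washout while labelled nuclei remain scarce. These worms, however, never meet that drug, and their labelling is counted directly. The count reflects cells that replicated during the week, together with their progeny. Compare the groups as planned, and read higher counts as more proliferation.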